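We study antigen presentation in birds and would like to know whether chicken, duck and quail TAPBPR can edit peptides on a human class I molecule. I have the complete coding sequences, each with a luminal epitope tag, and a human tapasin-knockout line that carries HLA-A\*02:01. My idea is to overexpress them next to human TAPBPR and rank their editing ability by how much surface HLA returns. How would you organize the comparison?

Compare the luminal domains on a common HLA-G transmembrane anchor, which allows surface delivery. Full-length proteins could give you a ranking of chaperoning instead. Native human TAPBPR rescues HLA-A\*02:01 even when it carries the TN6 mutations that prevent binding to folded MHC-I, probably because it still assists nascent molecules inside the cell.

Validate your line with human wild type and TN6, each in native and chimeric form. For each form, divide the TN6 fluorescence gain over empty vector by the wild-type gain. The ratio should be high with the native anchor and close to zero with HLA-G. Without that drop, draw no conclusions about editing. These expectations rest on human TAPBPR overexpressed in one cell line, so the check matters.

Next, test the bird chimeras, staining the tag on intact and permeabilized cells for surface and total expression. Keep any that fail, because chicken TAPBPR can catalyze exchange without rescuing as a chimera, possibly by sequestering MHC-I internally. Settle the ranking with purified ectodomains, following fluorescent peptide loading by polarization.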